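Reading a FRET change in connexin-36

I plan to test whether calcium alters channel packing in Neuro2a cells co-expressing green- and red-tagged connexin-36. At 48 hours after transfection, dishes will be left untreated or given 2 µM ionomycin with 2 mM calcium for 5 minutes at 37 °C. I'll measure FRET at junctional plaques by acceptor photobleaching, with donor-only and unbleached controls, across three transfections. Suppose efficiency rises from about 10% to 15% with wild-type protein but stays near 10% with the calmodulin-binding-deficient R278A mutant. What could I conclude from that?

Let's start with what each measurement is compared against. We divide the donor signal gained after bleaching by the final donor signal in the same region, so each plaque is its own reference. If ionomycin changes plaque size or number, we collect more or less light, but that cancels in the ratio. For geometry to take us from 10% to 15%, we would need a large change in the contribution of non-junctional fluorescence, or selective loss of a substantial low-FRET population. That seems unlikely in five minutes if we measure inside well-defined plaques, and we can check it in the images.

Next, we compare treated with untreated dishes, and ionomycin can change pH and cell shape as well as calcium. Steady dimming of the donor largely cancels, while drift or movement during bleaching should appear in the donor-only and unbleached controls. The mutant also carries the same fluorophores through the same treatment, so a general optical artefact should move it too. That comparison holds provided its plaques and red-to-green ratios resemble wild type, and the matching 10% baseline is reassuring.

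Finally, we should ask which distance we are sensing. Co-expressed tags can share a hexamer, so we get transfer both within and between channels. For a single donor-acceptor pair, this rise would mean roughly 7% less separation, which either closer channels or a shift of the tagged tails could supply. That limits how precisely we can name the movement, while leaving the change itself credible.

We can conclude that raising calcium rearranges connexin-36 in plaques, bringing the tags closer or into a more favourable orientation, and that this requires R278, most likely through calmodulin binding. The result is consistent with tighter packing, although assigning it specifically to channel spacing would need a structural measurement such as freeze-fracture electron microscopy.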